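When can a careful count mislead a comparison?

Bacterial films are measured by staining them, dissolving the dye in ethanol and reading its colour. Treated films can retain more dye than controls, hiding a real increase in staining. A second extraction with acetic acid reveals what stayed behind.

Cell migration is measured by counting cells on the underside of a porous membrane. Some cross and then fall off, so a treatment that loosens attachment can seem to inhibit crossing. Both methods miss a share that differs between groups.

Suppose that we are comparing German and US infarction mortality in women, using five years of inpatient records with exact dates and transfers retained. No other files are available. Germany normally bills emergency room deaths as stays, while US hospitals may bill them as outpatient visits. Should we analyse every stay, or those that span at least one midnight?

Here too, the groups pass through unequal filters before counting.

| Assays | Hospitals |
|---|---|
| Dissolved dye, attached cells | Recorded inpatient deaths |
| Retained dye, fallen cells | Deaths billed as outpatient visits |
| Treatment alters recovery | Country alters recording |

Using every stay will flatter the US and exaggerate any German excess. Unlike a vial or well, though, our files cannot be searched for the remainder.

Choose the stays that span midnight. Billing rules govern whether arrival-day deaths are present, so remove that day's completed stays in both countries, whether the patient lived or died. Calculate (D − D0)/(N − N0), where D and N are all deaths and cases, and D0 and N0 their same-day portions. Identify these by dates, because length-of-stay fields may round zero up to one. Standardise by age and report this ratio beside the conventional one.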